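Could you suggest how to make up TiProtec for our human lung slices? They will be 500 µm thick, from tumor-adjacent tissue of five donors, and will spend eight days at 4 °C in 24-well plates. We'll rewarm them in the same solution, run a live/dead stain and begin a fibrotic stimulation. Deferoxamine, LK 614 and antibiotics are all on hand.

I paused at the stain vouching for tissue that must then do some work. One normal marker can conceal a failure elsewhere, as when a respiratory enzyme in patient cells loses activity although the subunit usually blotted stays abundant. In lung slices, those two iron chelators can cut metabolism two- to fivefold with no warning from live/dead staining, so they are best omitted for three or four weeks of cold.

That hidden loss needs prolonged storage, though, and you stop at eight days. Through day 14, metabolism and fibrotic responsiveness are similar with or without chelators.

Make the usual complete solution, with fresh 100 µM deferoxamine, 20 µM LK 614 and 1% penicillin/streptomycin. Allow 500 µL per 4 mm punch, rewarm for three hours at 37 °C, and carry on as planned.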